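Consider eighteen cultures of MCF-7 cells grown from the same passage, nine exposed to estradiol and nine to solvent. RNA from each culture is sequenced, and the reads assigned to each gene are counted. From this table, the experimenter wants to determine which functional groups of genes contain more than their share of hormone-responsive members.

Sampling reads gives a gene with mean count μ a variance of μ. Differences between cultures add αμ², where α is the dispersion, so σ² = μ + αμ².

Gene-set enrichment analysis (GSEA) scores genes by SNR = (μ1 − μ2)/(σ1 + σ2). Substituting means 2μ and μ gives

SNR = 1/[√(2/μ + 4α) + √(1/μ + α)].

Count drops out only when μ greatly exceeds 1/α. For α = 0.1, the score levels off early, near 1. For α = 0.001, it climbs toward 10 over thousands of reads. In very uniform cultures, a few abundant responders therefore dominate a set's weighted score. Permuting labels mixes the groups and destroys these extremes, so ordinary sets beat the null.

The procedure follows from this. Estimate α from raw counts with edgeR, then boxplot SNR from normalized counts in successive 1,000-gene abundance bins. If the spread keeps growing beyond a few tens of reads, discard the magnitudes by running classic, unweighted preranked GSEA on all expressed genes with gene-set permutation. That null treats genes as independent and can overstate significance, so confirm important sets with camera.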